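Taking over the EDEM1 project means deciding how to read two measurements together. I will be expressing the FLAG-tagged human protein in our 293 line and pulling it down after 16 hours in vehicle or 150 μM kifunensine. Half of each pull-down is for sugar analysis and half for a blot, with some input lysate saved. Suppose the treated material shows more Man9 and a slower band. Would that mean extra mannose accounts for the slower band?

It would mean that mannose was retained, but I couldn't say that it explains the full distance between the bands. The sugar analysis sees only the glycans. With this construct and treatment, EDEM1 can migrate more slowly even once they have been removed, so two apparently agreeing measurements could hide another change.

The saved inputs can answer this. I'll denature them, set up each with and without PNGase F according to the kit instructions, and blot all four from one gel. The digested pair must be neighbours with roughly equal EDEM1 signal. If I see an offset, I'll extend the digestion before trusting it.

I'd be tempted to call a lasting offset uncleaved signal sequence, given how slowly EDEM1 is processed. That is unproven, and a modification untouched by the enzyme could look the same.

So level digested bands will go down as an N-glycan shift. An offset after complete digestion will go down as mannose retention plus an unidentified change affecting mobility.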